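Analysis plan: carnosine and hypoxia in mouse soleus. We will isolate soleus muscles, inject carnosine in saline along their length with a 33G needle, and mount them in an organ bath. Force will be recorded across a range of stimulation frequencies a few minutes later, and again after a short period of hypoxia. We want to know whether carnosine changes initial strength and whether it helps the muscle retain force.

Each force reading will come from a muscle that has been held, pierced and filled with fluid, as well as exposed to carnosine. In isolated rat extensor digitorum longus, two lengthwise passes of a 30G needle acutely remove about 30% of maximal specific force, even when nothing is injected. Comparing carnosine with uninjected muscle could therefore blame the compound for its delivery. That loss is not established for mouse soleus or a finer needle, so we will measure our own ratio.

1. We will fix the number of passes, their path, the volume, the grip and the delay before testing.

2. In a pilot, we will inject saline into four or five solei and leave the opposite muscles uninjected for the same time.

3. We will calculate maximal specific force as peak tetanic force divided by physiological cross-sectional area. We will read it on the plateau of the force-frequency curve, because twitches can miss damage.

4. We will divide each injected value by its partner's and average these ratios.

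5. In the main experiment, we will estimate the effect on strength as the carnosine mean minus the mean for identically injected saline, with a 95% confidence interval. Both groups then bear any cost of injection.

6. After hypoxia, we will compare the groups on both absolute specific force and the fraction of each muscle's post-injection baseline. Fractions alone would conceal any force lost before hypoxia began.

7. The pilot will settle the final design. If the two sides match, we will proceed with carnosine and ordinary saline controls. If the injected side is weaker, we will multiply our usual force by the measured ratio and size the experiment for that baseline, adding time-matched untreated and needle-only groups to separate the cost of the procedure from that of the fluid.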